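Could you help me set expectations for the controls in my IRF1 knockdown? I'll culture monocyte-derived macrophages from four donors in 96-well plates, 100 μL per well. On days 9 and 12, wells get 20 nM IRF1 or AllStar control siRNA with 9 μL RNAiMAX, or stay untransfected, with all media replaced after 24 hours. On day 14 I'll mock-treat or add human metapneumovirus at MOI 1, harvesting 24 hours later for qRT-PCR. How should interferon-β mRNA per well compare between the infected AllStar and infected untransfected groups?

My starting point is that a non-targeting siRNA leaves IRF1 intact, so the two infected groups would normally respond similarly. But the lipid volume stops me. A 96-well transfection usually takes roughly 0.3 μL of RNAiMAX. Here, 9 μL in 100 μL is about thirty times that, applied twice for 24 hours to cells that avidly take up particles. That much cationic lipid is likely to damage membranes and kill or detach many macrophages, and changing the medium afterwards won't reverse it.

Could transfection instead prime interferon production? It might in some survivors, but I doubt that would offset extensive cell loss. Normalizing to a housekeeping gene could also conceal how few cells remain.

As written, I expect much less interferon-β mRNA per well in infected AllStar wells than in infected untransfected wells, with lower RNA yields and later housekeeping Ct values. The IRF1 wells would suffer the same damage, making the knockdown hard to interpret. I'd check whether 9 μL really means diluted reagent or a master-mix volume. If it means neat reagent per well, I'd titrate roughly 0.1 to 0.5 μL through both rounds and choose a dose that gives knockdown while AllStar cell counts and interferon induction stay near untransfected levels.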